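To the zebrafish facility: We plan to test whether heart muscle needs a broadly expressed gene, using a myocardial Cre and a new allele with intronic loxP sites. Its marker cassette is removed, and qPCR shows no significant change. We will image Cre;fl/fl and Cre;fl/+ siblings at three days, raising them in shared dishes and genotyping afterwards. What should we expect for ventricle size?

Rearing differences are the usual worry with larval hearts, but your siblings share dishes. Less obviously, your control lacks both the complete deletion and the fully engineered background that permits it. Remove a feature together with its carrier, and you can't tell which mattered. Fruit flies favour even plain agar over water, so a water blank can make a bait's ingredients seem attractive when a plain agar droplet would also draw the flies.

Your carrier is the pair of floxed alleles. You may see smaller ventricles because the myocardium needs the gene, or because the whole larva is short of it, and you would read both as cardiac.

In mice, floxing can produce a near-null without Cre, despite intronic sites, cassette removal and reassuring qPCR. For your fish that is only a suspicion, but settle it before naming a tissue. Image Cre-negative fl/fl and fl/+ siblings too, and stain for the protein. With a harmless allele, those groups should match on both measures. If the homozygotes instead resemble Cre;fl/fl, you will need another allele or myocardial rescue to locate the requirement.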